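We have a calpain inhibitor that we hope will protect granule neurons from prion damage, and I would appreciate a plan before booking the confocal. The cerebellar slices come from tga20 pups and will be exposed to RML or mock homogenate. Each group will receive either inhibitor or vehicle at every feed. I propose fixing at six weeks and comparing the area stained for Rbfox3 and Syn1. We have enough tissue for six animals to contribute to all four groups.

Book the confocal for your six-week harvest, and make that the primary comparison. An endpoint this short is a problem with wild-type slices, in which RML can take around twenty weeks to cause detectable neuronal loss, long after prion load has levelled off. Your slices come from tga20 mice, which overexpress prion protein and degenerate much sooner. Six weeks is the usual endpoint for that tissue, so you have no reason to budget for a 24-week culture.

Distribute each animal's slices across the four groups, and keep the vehicle concentration the same throughout. Stain all groups together and code the slides. Collect confocal projections of the granule layer with fixed settings, measure the area positive for each marker, and average three fields per slice. Account for the donor animal in the analysis.

First check that infected vehicle slices have lost signal relative to age-matched mocks. Then ask whether the inhibitor narrows that gap, using the treated mocks to reveal any effect it has on healthy tissue.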